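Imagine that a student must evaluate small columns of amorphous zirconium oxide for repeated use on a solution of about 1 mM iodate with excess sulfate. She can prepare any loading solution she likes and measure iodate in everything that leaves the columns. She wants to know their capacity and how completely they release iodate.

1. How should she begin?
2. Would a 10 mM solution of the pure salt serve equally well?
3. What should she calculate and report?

1. She should saturate the columns with the actual feed, matching its iodate, sulfate and pH.
2. It would not. Pure 10 mM iodate greatly overstates capacity and, for reasons still unsettled, leaves a tenth to a fifth unstripped. Her feed's load usually strips completely.
3. After rinsing and stripping with 0.1 M NaOH, she should calculate bound iodate (fed minus effluent and rinse) and recovery (stripped over bound). She should run about four cycles, regenerating with 0.1 M HCl, and report the first separately because it can fall short.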